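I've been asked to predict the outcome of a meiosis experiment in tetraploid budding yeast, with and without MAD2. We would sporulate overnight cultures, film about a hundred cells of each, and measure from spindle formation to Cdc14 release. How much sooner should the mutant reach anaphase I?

I notice that my endpoint is a stand-in, used in cells where I haven't seen it validated. Perturbed cells can show a sign before reaching the state it represents. In rat fat stromal cells being converted to myelin-formers, Sox10 alone turns on the identity marker O4 while conversion remains incomplete.

If Cdc14 behaves that way, I'll overestimate the speed-up. Diploid mad2Δ and mad1Δ cells often release it before their kinetochores split at metaphase I, while mad3Δ cells don't. The explanation is unknown, so I can only suspect this in tetraploids, and I can't offer a number. Those diploids are also slow between prophase exit and metaphase, which my starting point could miss.

I'll request Rec8-GFP with red kinetochores. The clock will start at reclustering, take a lap at splitting, and stop when bulk Rec8 drops abruptly, provided pilot movies show poleward separation then. I tentatively expect a longer first lap and a shorter second, and will report each. Comparing release with splitting in the Cdc14 strain should show whether tetraploids reverse the order too.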